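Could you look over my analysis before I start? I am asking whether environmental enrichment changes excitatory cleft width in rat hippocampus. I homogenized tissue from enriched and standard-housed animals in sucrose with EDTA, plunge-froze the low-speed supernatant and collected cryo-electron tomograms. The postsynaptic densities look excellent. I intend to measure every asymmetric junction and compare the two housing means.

Sort the junctions before you measure them. With housing labels hidden, follow each postsynaptic membrane through the volume and score it as a sealed compartment, an open patch or uncertain.

Terminals carrying only a patch, called synaptosomes, can have clefts about 30% wider than intact synapses, roughly 40 nm against 31 nm, even with an excellent density. Sealed ones tend to stay near 32 nm. Your overall mean would therefore be about 32 + 8f nm, where f is the open fraction. If one group's tissue tears more readily, you could mistake that for an effect of enrichment.

Compare housing conditions within each class, and report the class counts. Subtract the sealed mean from the open mean in every preparation to see whether the offset repeats. This check matters because evidence for widening is limited, and it may depend on the buffer.

Base claims about native width on sealed terminals, once you have confirmed that they match intact synapses measured with the same landmarks. If both classes disagree with that reference, examine buffers, tissue source and measurement settings.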